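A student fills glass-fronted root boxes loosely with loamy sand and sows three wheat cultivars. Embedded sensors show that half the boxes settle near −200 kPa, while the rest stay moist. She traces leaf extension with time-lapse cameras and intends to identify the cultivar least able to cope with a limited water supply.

Question 1: What changes that her sensors miss?

The soil hardens, potentially from around 0.3 to 1 MPa, even though it was loosely filled.

Question 2: Why could that mislead her?

Roots meeting 0.75 MPa restrict leaf growth and tillering even when water is plentiful. Her worst performer may simply be the most sensitive to impedance.

Question 3: How can she check?

She should measure penetration resistance, then impose similar resistance using weighted, well-watered sand. Matching cultivar rankings for stressed-to-control leaf length would indirectly support hardening as the explanation.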